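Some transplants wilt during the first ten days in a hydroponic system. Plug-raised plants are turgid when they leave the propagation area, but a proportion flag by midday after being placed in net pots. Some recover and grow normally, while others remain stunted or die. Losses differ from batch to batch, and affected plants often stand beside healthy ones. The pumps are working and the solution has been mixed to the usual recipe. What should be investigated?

Check first whether each plug is actually getting water. Until roots grow out, a few millimetres in seating height can separate a wet plug from a dry one. At midday, lift ten wilted plants and ten healthy neighbours, and compare plug weight, solution contact and roots for these causes, likeliest first.

1. Light, dry plugs indicate poor contact, especially if hand watering revives the plants within an hour or two. Soak plugs before transplanting, seat them fully, and let the solution touch the bottom 5 mm or so. Water from above daily until roots reach the solution.

2. Moist plugs with sparse or torn roots suggest the plants weren't ready or were roughly handled. Wait until roots hold the plug together, harden off for three to five days, and transplant late in the day.

3. Sodden plugs with soft brown roots suggest waterlogging or Pythium. Lower the level, aerate, keep the solution around 18 to 22 °C, and remove affected plants for diagnosis. If unwatered peat plugs stay sodden 1 to 2 cm above the solution, roots clinging together may be wicking water up. Gently separate the roots under a few and see whether those plugs dry.

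4. Moist plugs with healthy roots point to heat or salt shock. Shade for a few days and measure EC, stepping it up gradually if it is well above the propagation feed.

For the next batch, hand water half and record plug age, weather and losses. If that half stays turgid, water supply is your answer.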